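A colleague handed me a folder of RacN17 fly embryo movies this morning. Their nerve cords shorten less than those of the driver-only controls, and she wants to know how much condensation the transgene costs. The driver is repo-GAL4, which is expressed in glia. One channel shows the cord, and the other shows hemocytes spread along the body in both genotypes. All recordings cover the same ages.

RacN17 would worry me if it were stranding hemocytes in the head. They would keep depositing collagen IV there, with gut herniation and cord deformation, and I would need to eliminate them to avoid overstating their role. Here the transgene is in glia, and the hemocytes disperse normally, so that problem does not arise. I will make the usual comparison, calculating S = (initial length − final length)/initial length for each embryo and reporting 1 − mean S(RacN17)/mean S(control) as the proportion of shortening lost through glial RacN17 expression.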